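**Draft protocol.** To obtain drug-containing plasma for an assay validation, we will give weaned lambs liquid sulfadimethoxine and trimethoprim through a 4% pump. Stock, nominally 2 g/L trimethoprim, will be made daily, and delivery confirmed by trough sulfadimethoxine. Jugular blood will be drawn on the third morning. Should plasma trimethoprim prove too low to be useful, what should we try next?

**Comments.** One ingredient is vouching for the delivery of two. Between a concentrate and an outlet, the less soluble member of a mixture can be lost alone. Here trimethoprim may arrive at only about 5% of target despite normal sulfadimethoxine and uniform-looking stock, probably through precipitation. Oral trimethoprim also barely reaches the blood of weaned lambs, so you could blame the animal entirely and miss a delivery failure. Only its own trough assay establishes what was swallowed.

1. Measure both drugs in stock and several troughs before renewal and about 1, 4, 8 and 12 hours afterwards.
2. If trimethoprim alone stays low, try stock 2.5 times weaker with a 10% pump, and assay both again.
3. Calculate each dose from its own trough results. If delivery is adequate but plasma remains low, consider injection.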